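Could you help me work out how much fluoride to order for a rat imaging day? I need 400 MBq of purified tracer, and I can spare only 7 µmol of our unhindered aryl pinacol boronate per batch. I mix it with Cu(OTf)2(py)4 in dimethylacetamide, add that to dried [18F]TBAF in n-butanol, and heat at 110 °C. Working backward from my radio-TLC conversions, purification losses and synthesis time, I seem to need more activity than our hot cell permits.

Remeasure conversion before ordering, because premixing copper with boronate may be costing you about half your product. Stir the fluoride with just the copper solution for 5 minutes at room temperature, then add your usual boronate and heat. This has not been tested widely, so compare both orders in repeated low-activity runs. Then calculate starting activity as 400 MBq / (conversion × purification recovery × 2^(−T/109.7)), where T is total minutes, including the stir. If conversion doubles, you will need only slightly more than half as much fluoride.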